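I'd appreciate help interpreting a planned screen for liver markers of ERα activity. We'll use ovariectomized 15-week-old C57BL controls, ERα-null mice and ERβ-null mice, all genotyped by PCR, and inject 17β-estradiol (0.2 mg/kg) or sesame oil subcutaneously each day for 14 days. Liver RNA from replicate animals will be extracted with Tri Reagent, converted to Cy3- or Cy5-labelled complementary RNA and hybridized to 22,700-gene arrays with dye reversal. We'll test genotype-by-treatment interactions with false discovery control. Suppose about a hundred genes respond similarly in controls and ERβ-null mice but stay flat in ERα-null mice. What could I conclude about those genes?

Ovariectomy removes most endogenous estrogen, and comparing estradiol with oil within each genotype reveals which receptor a response needs. ERα is the dominant estrogen receptor in mouse liver, with very little ERβ present, so your pattern is the expected one.

Could imperfect knockouts misclassify these genes? Some ERα-null lines retain a truncated receptor with partial activity, but that would preserve responses and keep genes off your list. Likewise, any loss of ERα responses in the ERβ-null mice would remove candidates. Either could shorten the list, but neither readily produces a response that is present in two genotypes and absent only when ERα is disrupted. Your interaction test also establishes that the responses really differ between genotypes.

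You can conclude that these hundred or so genes need ERα, and do not need ERβ, to respond to estradiol under this regimen. After 14 days they will include both direct targets and downstream responses, and both are good candidate liver markers of ERα activity.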